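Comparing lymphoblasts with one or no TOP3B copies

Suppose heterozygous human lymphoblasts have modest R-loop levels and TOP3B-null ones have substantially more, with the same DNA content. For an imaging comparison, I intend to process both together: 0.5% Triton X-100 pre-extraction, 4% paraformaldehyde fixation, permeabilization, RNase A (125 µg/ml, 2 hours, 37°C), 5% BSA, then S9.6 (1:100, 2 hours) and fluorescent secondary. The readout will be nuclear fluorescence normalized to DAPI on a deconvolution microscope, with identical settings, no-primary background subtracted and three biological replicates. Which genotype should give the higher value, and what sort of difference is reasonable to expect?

Consider what an R-loop goes through here. While the lymphoblast is being collected and attached to the slide, transcription keeps making hybrids and enzymes keep removing them. Once Triton arrives, nucleotides and soluble proteins drain away, and turnover largely stops. The hybrid stays with the chromatin, held by base pairing, until formaldehyde fixes its surroundings. A long, warm extraction could let it decay or detach these loosely anchored cells, but a few cold minutes should preserve the difference between genotypes.

Next it spends two hours in RNase A. This enzyme prefers single-stranded RNA, but it can attack the RNA strand of a hybrid, particularly in low salt. To erase your difference, it would have to remove most hybrids in both lines, since partial loss should leave the ranking intact. That is a real possibility in water or dilute Tris, but less likely for fixed chromatin in saline. You haven't specified the buffer, so I would include at least 0.3 M NaCl at this dose and duration.

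Finally, the hybrid competes for S9.6 with any surviving double-stranded RNA, especially in nucleoli. Extraction and digestion should have removed much of that, but your no-primary subtraction won't account for the remainder. A similar residue in both lines would shrink the ratio without reversing it. An RNase H-treated slide of each genotype will show how much signal is really hybrid.

I expect the TOP3B-null cells to give the higher S9.6-to-DAPI value, since equal DNA content makes the denominator comparable. As a rough estimate, 1.5- to 2-fold is reasonable, with overlapping single-cell distributions and a null population shifted upwards. The fluorescence ratio will probably understate the true R-loop difference, and the excess should largely disappear with RNase H.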